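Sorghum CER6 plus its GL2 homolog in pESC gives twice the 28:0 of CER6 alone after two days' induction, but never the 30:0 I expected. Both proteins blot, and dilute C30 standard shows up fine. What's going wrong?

Suspect the expression conditions first. Doubled 28:0 suggests the proteins cooperate, but galactose induction, as with pESC, can conceal extension. Put both genes behind the constitutive GPD promoter on high-copy plasmids in a wild-type diploid. Grow in selective glucose medium at 30 °C for 72 hours, with empty-vector and single-gene controls. This helps maize pairs, for unknown reasons, though sorghum may differ.

If 30:0 stays absent, it may require another pairing. Run Arabidopsis CER6 plus CER2, and swap partners between species. If the Arabidopsis pair makes 30:0, the swaps should show which sorghum protein to replace with a paralog.

If it also fails, check recovery by spiking C30 free acid into a pellet before methylation, since an injected standard only tests the instrument. Poor recovery calls for longer methylation with toluene as cosolvent. With good recovery, extract more cells and monitor m/z 74, 87 and 466 for trace product.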